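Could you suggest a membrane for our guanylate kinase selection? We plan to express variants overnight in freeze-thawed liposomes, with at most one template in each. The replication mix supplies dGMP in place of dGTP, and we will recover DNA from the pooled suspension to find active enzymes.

You will be crediting each compartment with whatever product turns up in it. If that product travels, recipients get counted as makers. Neurons pose this problem: a tag for new protein, applied only to cell bodies, can appear in distant axons, possibly by fast transport, and mimic local synthesis.

Your product is a nucleotide. With a standard phospholipid membrane, inactive templates amplify beside producers, probably because nucleotides leak despite their charge. You would recover dead variants even with single-template loading.

Start with 30 mol% cholesterol, plus DOPC/DOPE/DOPG/cardiolipin at 35/25.2/8.4/1.4 mol%. This only reduces cross-feeding, so measure what remains. Encapsulate active and inactive templates separately, then incubate them alone and mixed 1:1 after the last thaw, with DNase outside. If specific qPCR shows inactive DNA amplifying more in the mixture, it is being fed.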